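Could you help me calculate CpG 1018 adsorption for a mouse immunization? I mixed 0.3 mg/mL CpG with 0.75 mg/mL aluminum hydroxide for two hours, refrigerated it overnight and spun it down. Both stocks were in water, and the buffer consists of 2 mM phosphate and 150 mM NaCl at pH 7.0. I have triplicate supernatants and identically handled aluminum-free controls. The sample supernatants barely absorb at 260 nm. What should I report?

Calculate the bound fraction as 1 − (supernatant concentration/control concentration). Ordinary depletion suits your experiment.

That calculation can mislead when LDAO is present, whether from the buffer or an antigen stock. At around 0.05%, it can apparently precipitate unbound CpG, even in clear saline at pH 7, depleting the controls as well. Findings differ among labs, so anyone using it should compare aluminum-free recovery with and without it. Your stocks were in water and your buffer is just phosphate and salt, so that cause is absent.

Go ahead with the tubes you have. Blank against buffer and dilute the controls into the instrument's linear range. Convert to mg/mL using A260/(25.6 × path length in cm), multiply by any dilution factor, and report the mean bound fraction with its standard deviation. If the supernatants fall below your quantitation limit, use that limit to state a minimum percent bound.

Aluminum hydroxide is positive in such low phosphate, so nearly complete binding is expected. You can report it as adsorption.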